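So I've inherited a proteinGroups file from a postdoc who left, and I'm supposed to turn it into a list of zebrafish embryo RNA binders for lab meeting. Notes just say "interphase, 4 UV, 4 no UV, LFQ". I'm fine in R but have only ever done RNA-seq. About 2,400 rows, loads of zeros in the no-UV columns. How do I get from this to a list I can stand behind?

I'd build the list in two parts: proteins statistically enriched by UV, and proteins seen consistently with UV but too rarely in controls to test. The zeros mean "not quantified", and those rows probably include your best binders. Use limma, since these are intensities rather than counts.

1. Load the file with read.delim, setting quote = "". Remove rows marked "+" under Reverse, Potential contaminant or Only identified by site, and require at least two razor plus unique peptides.

2. Take the LFQ intensity columns, turn zeros into NA and log2-transform. Check protein counts and replicate correlations for failed or swapped samples.

3. Compare these with the plain Intensity columns. LFQ normalization assumes most proteins don't change, so it can inflate sparse controls. If it has erased the overall UV excess, use log2 Intensity, normalized within each group only. Don't quantile-normalize all eight together.

4. Keep proteins quantified in at least three of the four UV samples.

5. For those with at least two control values, run lmFit and eBayes with trend = TRUE. Call hits at an adjusted p below 0.05 and at least twofold enrichment.

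6. List those with zero or one control value separately, with detection counts and no p-value. Check that plain Intensity also shows them absent or much lower in controls, since LFQ can be zero despite real signal. Flag those near the detection limit as tentative.

7. Check that hnRNPs, Elavl proteins and Ybx1 appear, and compare human orthologs with RBP2GO, since zebrafish annotation is thinner. Flag vitellogenins and glycoproteins, because yolk is abundant and glycoproteins reach the interphase without RNA.

If you want a single volcano plot, impute low values for the missing controls and mark those points, because their fold changes depend on the imputation.

Present both lists as "UV-enriched candidates". LFQ means the samples were extracted separately, and crosslinked complexes can carry free protein into the interphase, so the controls probably underestimate background. A nonbinder can therefore pass in all four replicates, and this file can't tell you which did. Prioritize hits that are both abundant and strongly enriched. Before calling a new one a binder, have someone blot UV interphase with and without RNase. Attached RNA slows a protein in the gel, so RNase should strengthen the band at its normal mass. No change leaves binding unproven.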